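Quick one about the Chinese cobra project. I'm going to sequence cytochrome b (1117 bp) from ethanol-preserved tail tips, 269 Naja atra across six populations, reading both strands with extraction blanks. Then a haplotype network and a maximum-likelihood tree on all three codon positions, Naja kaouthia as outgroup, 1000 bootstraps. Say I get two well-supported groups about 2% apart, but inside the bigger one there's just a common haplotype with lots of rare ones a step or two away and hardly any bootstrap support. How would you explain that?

The amount of information at each depth is the place to start. A 2% difference across 1117 bp is about 22 substitutions, enough to support the split between the groups strongly. Within the larger group, haplotypes differ from the common one by only one or two changes, mostly unique to each. Such changes say almost nothing about branching order. Even a branch defined by one uncontradicted substitution appears in only about 63% of bootstrap replicates, because resampling often omits that site.

Saturation at third codon positions could in principle erase structure, but it would require many repeated hits. Even if all 22 differences fell among the roughly 372 third positions, divergence there would be only about 6%. That implies roughly one or two hidden changes, which the likelihood model allows for. Within the larger group, the effect is smaller still. An occasional recurrent mutation might create a loop in the network, but it could not produce the whole star, and third positions should be retained because they carry most of the signal.

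Sequencing errors could also create rare one-step haplotypes. However, ethanol-preserved tissue read on both strands should yield very few such errors, and the blanks guard against contamination, so artefacts are unlikely to explain numerous variants.

The likeliest explanation is two diverged maternal lineages, with the larger having expanded recently from a small ancestral population. The common haplotype is probably ancestral, and the rare ones are its young descendants, which have had too little time to accumulate nested, shared mutations. Low bootstrap support is exactly what that history predicts, and the network represents it better than a bifurcating tree. Negative Tajima's D and Fu's Fs, with a unimodal mismatch distribution within that group, would be consistent with this reading, although excluding a mitochondrial selective sweep would require nuclear markers.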